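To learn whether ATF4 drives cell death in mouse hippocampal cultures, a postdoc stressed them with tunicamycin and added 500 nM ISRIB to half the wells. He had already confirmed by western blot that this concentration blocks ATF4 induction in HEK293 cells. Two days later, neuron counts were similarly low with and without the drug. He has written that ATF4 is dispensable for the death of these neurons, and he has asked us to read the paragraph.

The usual shortcut is to validate an inhibitor in a cell line and assume that it does the same thing in neurons, but ISRIB may never have removed ATF4 from these cells. In rat cortical neurons given 100 nM thapsigargin, 500 nM ISRIB can leave ATF4 almost fully induced while partly restoring protein synthesis. It still suppresses ATF4 in neighboring non-neuronal cells. Support for this is limited, results differ between labs, and his species, neuron type, and stressor are different. He needs to measure both outputs in his own system.

First, he should compare vehicle, tunicamycin, tunicamycin with ISRIB, and tunicamycin with 2 µM GSK2606414, ideally at several stressor doses. The PERK inhibitor tests whether ATF4 is suppressible here. Parallel HEK293 wells will confirm that the ISRIB stock is still good.

Second, and most important for his claim, he should stain ATF4 together with MAP2 at around 6 and 24 hours. He should subtract background and score neuronal and non-neuronal nuclei separately, since a weaker band in a lysate could come from glia.

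Third, he should assess translation after five hours by supplying 50 µM homopropargylglycine for 30 minutes in medium lacking methionine. Click chemistry reveals incorporation in each neuron, and cycloheximide sets the floor.

Fourth, he should express each drug effect as (tunicamycin − tunicamycin with drug)/(tunicamycin − vehicle). Some reversal for translation with little for ATF4 would mean that ISRIB is active but selective. Persistent CHOP and heme oxygenase 1 would support that reading.

If neuronal ATF4 remains, his survival experiment never tested whether it is dispensable. Even if it falls, ISRIB changes other things, so ATF4 knockdown is the more direct test. For now, the paragraph should say only that ISRIB did not improve survival under these conditions.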